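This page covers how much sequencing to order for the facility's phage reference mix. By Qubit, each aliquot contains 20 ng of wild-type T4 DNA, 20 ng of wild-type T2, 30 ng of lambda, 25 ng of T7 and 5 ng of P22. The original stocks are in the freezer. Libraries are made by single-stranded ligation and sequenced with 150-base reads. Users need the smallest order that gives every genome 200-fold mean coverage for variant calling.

Do not size the run directly from the listed masses. T4 and T2 carry glucosylated hydroxymethylcytosine, and Qubit appears to report about a third of the true amount of such DNA. As a small part of a pool, it draws around two to three and a half times its listed share. The gain is smaller when it is abundant, but it always comes at the other genomes' expense.

1. Confirm the library chemistry. Single-stranded ligation recovers this DNA fairly well, so the hidden excess reaches the sequencer. Tagmentation returns less, and multiple displacement amplification cuts its share a hundredfold or more. This calculation suits neither.

2. Check that the stocks are free of RNA and loose nucleotides, because both inflate absorbance.

3. Measure each stock by absorbance and Qubit. Divide its absorbance-to-Qubit concentration ratio by the typical ratio for the unmodified stocks to obtain k. This cancels the disagreement that even ordinary DNA shows. Without measurements, use 3 for T4 and T2 and 1 for the rest.

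4. Multiply each Qubit mass by k and divide by the sum to predict read shares. This step changes the order most. The weighted masses are 60, 60, 30, 25 and 5, totalling 180, so P22 falls from 5% to about 2.8%. Skip the weighting for batches pooled by absorbance, which never relied on the dye.

5. Calculate the mapped reads needed as coverage × genome length / (read length × share), and take the largest answer, since the worst-covered genome sets the order. P22, at about 42 kb, requires about 2 million total reads. The listed masses would suggest only 1.1 million. Add the usual margin for unusable reads.

6. Compare the first run with the corrected shares. A matching excess points to quantification error. The default k comes mainly from limited T4 data, and a library penalty may remain. To test for one, sequence absorbance-balanced pools containing either T4 or a less modified counterpart.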